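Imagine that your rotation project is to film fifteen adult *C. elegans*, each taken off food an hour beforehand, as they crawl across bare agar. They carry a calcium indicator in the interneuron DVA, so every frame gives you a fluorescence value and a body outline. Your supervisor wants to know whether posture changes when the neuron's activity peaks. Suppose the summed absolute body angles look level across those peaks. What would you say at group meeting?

You should say that you have two more curves to draw. In food-deprived adults crawling forward, regular undulation briefly strengthens around DVA peaks and turning weakens, on average, with no clear change in total bending. The likely explanation is that two motor patterns change in opposite directions and cancel. It could instead be that the peaks mark a phase of the bend that divides differently between the two measures. On either account, you see the change by separating them.

So how do you do that? Start with frames whose midlines you trust, looking hard at any coils, and write each as 24 signed angles. Pool your wild-type postures and run principal component analysis. Out come the basic shapes, which we call eigenworms. You can fit a set for this imaging line, but keep it fixed across anything you compare directly.

Now here is the heart of it. Take away each angle's mean over time, and project onto the eigenworms. Rebuild the worm using just the first two, then put the means back. That is your undulation mode. Whatever remains of the real posture is your turning mode. Notice that turning here is a shape in a single frame. We aren't counting turns.

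Next, add up the absolute angles in each frame three times: for undulation, for turning and for the original posture. Don't expect the first two sums to equal the third.

Then pick your calcium peaks, during forward movement only. Throw out pauses as well as reversals, because DVA activity rises in both. Average all three amplitudes around the same peaks, and compare one to two seconds before with one to two seconds after. Your replicates are the worms, however many peaks each supplies.

And if calcium hardly correlates with posture over the whole recording? That correlation misses these brief changes too. Go ahead with the peak averages, and bring all three curves to the meeting.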